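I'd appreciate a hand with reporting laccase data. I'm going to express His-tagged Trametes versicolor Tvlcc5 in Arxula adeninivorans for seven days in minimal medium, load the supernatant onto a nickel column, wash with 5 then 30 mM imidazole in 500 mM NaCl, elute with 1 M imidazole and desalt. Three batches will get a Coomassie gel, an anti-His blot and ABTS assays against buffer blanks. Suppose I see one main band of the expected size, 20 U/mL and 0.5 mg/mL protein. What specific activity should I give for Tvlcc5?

Give about 40 U/mg, which is 20 U/mL divided by 0.5 mg/mL, with both measured on the same desalted preparation. Calculate the value separately for each of your three batches and report the mean and standard deviation.

Because a buffer blank does not account for host enzymes, it is reasonable to ask whether an Arxula protein could supply some of the ABTS oxidation. To matter, it would have to be secreted in minimal medium, bind nickel, survive the 30 mM imidazole and high-salt washes, and then be active enough as a minor component to rival a large excess of laccase. That combination is unlikely. Yeast supernatants from minimal medium contain relatively little host protein, ABTS is an excellent substrate for Trametes laccases, and peroxidases would contribute little without added peroxide. A single main band of the expected size, with the anti-His blot to establish its identity, supports assigning the activity to Tvlcc5.

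Any faint contaminating bands are much more likely to add a little inactive protein to the denominator. If the preparation were roughly 90% pure, for example, the pure enzyme would be about 44 U/mg, a modest difference that needs no correction in an ordinary report. The desalting step takes care of the imidazole and chloride that could otherwise depress activity or interfere with the protein assay.

Laccase values depend strongly on assay conditions, so state the ABTS concentration, buffer, pH, temperature, wavelength and extinction coefficient, along with the protein assay and its standard. Define one unit as the amount oxidising 1 µmol of ABTS per minute, if that is the convention you used.

A suitable sentence would be: "Nickel-affinity-purified recombinant Tvlcc5 had a specific activity of 40 U/mg with ABTS as substrate."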